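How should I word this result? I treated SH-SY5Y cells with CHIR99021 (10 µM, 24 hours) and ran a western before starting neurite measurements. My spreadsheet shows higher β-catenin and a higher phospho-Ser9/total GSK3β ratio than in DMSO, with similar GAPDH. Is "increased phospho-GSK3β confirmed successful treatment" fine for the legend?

That ratio cannot support your sentence on its own. Under your conditions, CHIR99021 can reduce total GSK3β as well as inhibit it. An unchanged phospho signal divided by two-thirds as much total gives a ratio 1.5 times higher.

Divide each band by GAPDH, then by the corresponding DMSO value, and report phospho and total separately beside the ratio. If the total is lower, that is acceptable, and it need not match vehicle. Base your legend on β-catenin rising beyond vehicle variation with comparable loading.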